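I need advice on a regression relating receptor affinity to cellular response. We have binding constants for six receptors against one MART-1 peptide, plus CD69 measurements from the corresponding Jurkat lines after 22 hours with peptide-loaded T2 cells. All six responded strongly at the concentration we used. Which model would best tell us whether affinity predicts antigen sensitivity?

You need a different response variable before fitting anything. By 22 hours, weaker receptors may have joined stronger ones on the CD69 plateau. Even roughly tenfold sensitivity differences can vanish, leaving a misleadingly flat regression.

First, collect dose responses at about 4 hours. Support for that exact time is narrow, so try 2, 4, 6 and 20 hours and confirm that your strongest line has cleared background without levelling off.

Use lines with comparable surface CD3, and check ligand binding relative to CD3. For each peptide dose, combine 100,000 Jurkat cells with 50,000 T2 cells in three wells. Give vehicle, receptor-negative and anti-CD3 controls the same short incubation. Unequal anti-CD3 responses would suggest that the host cells are confounding your comparison.

Next, measure CD69 intensity and frequency on live Jurkat cells, excluding T2 cells. Interpolate the dose at which each line reaches one shared response level, and divide it by the best line's dose.

Finally, regress the logarithm of that ratio on the logarithm of the dissociation constant. With six receptors, treat the fit as exploratory.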